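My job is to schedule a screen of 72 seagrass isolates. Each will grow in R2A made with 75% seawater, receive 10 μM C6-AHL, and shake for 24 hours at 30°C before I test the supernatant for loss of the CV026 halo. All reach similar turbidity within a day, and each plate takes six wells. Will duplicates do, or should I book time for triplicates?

Uneven growth would be the usual argument for more replicates, but these isolates reach similar densities. However, every replicate shares one medium, and I am scoring a disappearance. When something common to all the tubes can erase a signal, repetition just reproduces the error.

Here that shared ingredient is seawater R2A, which can abolish the response to 10 μM C6-AHL with no bacteria in it, for reasons unknown. Triplicates could agree perfectly that all 72 are degraders, and I would have learned nothing.

So the spare time goes into a transfer step, and duplicates will do for a first pass. Beforehand, I'll confirm that AHL incubated in phosphate-buffered saline (PBS) gives a strong halo. On day one, I'll start the R2A cultures. On day two, I'll spin 0.5 mL at 7,000 × g for five minutes, wash, and resuspend in 0.5 mL of PBS with 10 μM AHL. On day three, I'll check that the pH is below 7.5 and load the supernatants. On day four, I'll score them, provided that the cell-free AHL control incubated alongside is purple.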